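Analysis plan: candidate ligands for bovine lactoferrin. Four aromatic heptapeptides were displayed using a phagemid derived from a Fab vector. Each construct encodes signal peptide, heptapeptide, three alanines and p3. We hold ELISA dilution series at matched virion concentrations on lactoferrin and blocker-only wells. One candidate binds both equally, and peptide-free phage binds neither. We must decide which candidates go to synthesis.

The usual analysis rejects clones that bind blocker-only wells, which can wrongly discard a hydrophobic peptide displayed through a long tagged linker. That pairing can create background despite clean controls, and calls for retesting on a minimal spacer. Our constructs already join peptide to p3 through just three alanines, so the usual analysis applies without recloning.

We will compare target and blocker curves below saturation, classify the candidate that binds both equally as nonselective in this assay, and send those with a reproducible preference for lactoferrin to synthesis.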